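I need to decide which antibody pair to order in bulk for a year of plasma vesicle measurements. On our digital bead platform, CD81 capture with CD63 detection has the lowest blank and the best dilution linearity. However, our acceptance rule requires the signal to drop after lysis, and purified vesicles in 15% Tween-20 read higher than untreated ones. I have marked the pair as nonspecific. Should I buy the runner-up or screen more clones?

Hold the order, because that test can reject a good pair. Tween-20 at this strength can more than double genuine signal, probably by splitting vesicles into additional pieces that retain both markers.

Retest both candidates using about 20 minutes of cooled sonication without detergent. With equal inputs, compute (sonicated − blank)/(untreated − blank) and apply your acceptance rule to that fraction. The timing rests on little evidence, so confirm a plateau across 0, 5, 10, 20 and 30 minutes. If your favorite falls near background, ideally with both antigens still detectable individually, it passes your lysis requirement.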